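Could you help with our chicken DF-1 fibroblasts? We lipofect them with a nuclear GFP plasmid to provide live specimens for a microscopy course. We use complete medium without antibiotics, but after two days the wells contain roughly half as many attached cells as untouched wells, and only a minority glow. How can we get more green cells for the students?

Your missing cells may be undergoing apoptosis, which gentle medium alone does not block. Add the pan-caspase inhibitor Q-VD-OPh at 100 µM, 20 minutes before the complexes, and keep it there for the full 48 hours, including through medium changes. That takes 1 µL of 50 mM DMSO stock per 500 µL. It can increase both survival and the proportion that glows. The benefit is unproven in chicken cells, so compare it with DMSO alone, harvesting floating and attached cells together and counting live, green cells per well.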